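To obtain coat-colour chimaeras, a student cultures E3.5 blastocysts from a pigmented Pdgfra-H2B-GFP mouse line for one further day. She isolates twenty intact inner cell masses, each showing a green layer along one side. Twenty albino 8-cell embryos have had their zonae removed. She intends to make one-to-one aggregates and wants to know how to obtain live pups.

**How should she join each pair?**

Working under fluorescence in M2 with phytohaemagglutinin, she should turn the green primitive endoderm towards the blastomeres, then push the partners together, leaving the epiblast facing away.

**Why not present the epiblast, which will form the pup?**

That leaves the endoderm outside, where it persists in place of trophectoderm. The donor cannot make trophectoderm to fill the gap.

**Would implantation prove that her pairs were right?**

No. Reversed pairs can cavitate and implant but fail before birth. Green cells on the blastocyst surface reveal the error.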